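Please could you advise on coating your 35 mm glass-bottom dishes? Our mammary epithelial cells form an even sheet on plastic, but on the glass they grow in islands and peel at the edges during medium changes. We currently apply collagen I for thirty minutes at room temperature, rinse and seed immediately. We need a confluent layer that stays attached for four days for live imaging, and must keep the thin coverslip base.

The likeliest problem is too little collagen staying on the glass, which holds protein less well than tissue culture plastic. I would start with a longer coating. Dilute collagen I to 50 micrograms per mL in sterile 20 mM acetic acid, and cover the glass with enough to give 5 to 10 micrograms per square centimetre. Leave it for one to two hours at room temperature or overnight at 4°C, then rinse three times with PBS to remove the acid. Avoid diluting in neutral buffer, where collagen can form fibrils and coat unevenly.

If the solution beads up, poor wetting is contributing. Plasma treat the dish for 30 to 60 seconds just before coating. Without a plasma cleaner, apply 0.1 mg per mL poly-D-lysine for an hour, rinse thoroughly with water, then add collagen.

Islands can also reflect sparse or clumpy seeding. Plate a single cell suspension at about 100,000 cells per square centimetre, initially only in the glass well. Let the cells attach for one to two hours in the incubator before gently topping up to 2 mL. Aim to reach confluence as imaging starts, because overcrowded sheets pull themselves off.

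For medium changes, replace half at a time with warm medium, pipetting against the plastic wall and keeping the glass submerged. Humidify the imaging chamber well, as evaporation matters over four days.

To find the best condition quickly, compare your current method, longer collagen coating, pretreatment plus collagen, and fibronectin at 10 micrograms per mL for an hour at 37°C. Seed them equally and follow them for the full four days. Poor spreading within hours points to the coating, whereas good spreading followed by peeling points to crowding or handling.

If all of them peel, anchor the collagen covalently using aminosilane and glutaraldehyde, washing thoroughly before seeding. Alternatively, tissue culture treated polymer coverslip dishes keep the thin base and suit most fluorescence imaging, provided your immersion oil is compatible.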